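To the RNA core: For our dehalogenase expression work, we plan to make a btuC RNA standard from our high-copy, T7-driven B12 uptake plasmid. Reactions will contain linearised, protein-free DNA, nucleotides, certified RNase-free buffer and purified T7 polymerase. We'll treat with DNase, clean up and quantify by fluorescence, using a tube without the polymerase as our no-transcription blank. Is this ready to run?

Template DNA adding to the signal is the common worry, and your DNase step deals with it.

Your blank does define zero by withholding a driver while leaving the rest intact, and partly disabled systems often keep working. The yeast kinase Cdc5, for instance, still reaches chromosomes after its phosphate-gripping residues are mutated. Your own plasmid helps DH5α cells that lack T7 polymerase, probably because the host's polymerase transcribes it weakly. But that requires some RNA polymerase, and your blank contains none of any kind.

Run it as written, and subtract the blank as usual. When you return to making enzyme in cells, start with trc in DH5α, which can substantially outperform BL21(DE3), and keep this plasmid in, since there it can roughly double cobalt loading and activity.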